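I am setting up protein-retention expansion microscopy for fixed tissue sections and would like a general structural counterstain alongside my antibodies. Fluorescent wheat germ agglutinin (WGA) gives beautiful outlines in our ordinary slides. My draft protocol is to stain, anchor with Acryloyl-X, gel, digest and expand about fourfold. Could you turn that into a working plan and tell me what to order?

Order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore, and use them from your first run. Acryloyl-X links proteins to the gel through their amines. That generally serves antibodies well, but WGA carries few lysines, and much of it seems to escape during processing however beautiful the slide looked. Streptavidin with its own acrylamide groups becomes part of the polymer and keeps a copy of the pattern.

Treat these amounts and times as suggestions to optimize.

1. Permeabilize mildly, incubate with biotinylated WGA at 5–20 µg/mL overnight or longer, and wash well. Finish your antibody staining before anchoring.
2. Incubate overnight with the modified streptavidin at 10–20 µg/mL, then wash. This has to happen before the gel forms. Keep free biotin out of your buffers, since it would occupy the readout sites.
3. Anchor the tissue and antibodies with Acryloyl-X, then gel and digest.
4. Remove the protease by washing and add the biotin-coupled fluorophore at about 1 µM overnight. Adding it now protects it from polymerization damage.
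5. Wash, expand and choose exposures on the expanded sample.

Other groups have had mixed outcomes, so test this on your tissue. Run a fluorescent WGA section alongside, plus one without WGA to reveal endogenous biotin and nonspecific binding. For the fluorescent WGA section, image the same anatomical volume before and after at matched settings. The after-to-before ratio of integrated, background-subtracted signal estimates retention, R. Mean brightness scales as R/E³ for linear expansion E, and the roughly 50% typical of antibodies cannot stand in for R.

Inspect signal against depth too, since labeling may reach only a few tens of micrometers from each face. A dark center calls for thinner sections or longer incubations. If the whole gel is dim, try shorter digestion. Expect somewhat sparser labeling than on your slides, with the finest processes unlikely to be traceable.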